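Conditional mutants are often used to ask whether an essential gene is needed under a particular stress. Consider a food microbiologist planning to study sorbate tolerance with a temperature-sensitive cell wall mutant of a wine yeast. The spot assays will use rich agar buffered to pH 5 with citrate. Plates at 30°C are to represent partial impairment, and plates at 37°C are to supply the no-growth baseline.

The usual practice is to adopt the published restrictive temperature, but that temperature can depend on the medium. Rich medium buffered to pH 5 lets the yeast mutants glc7-12 and rsp5-1 grow at 37°C. If whatever rescues them also operates with this allele, background and buffer, the baseline will grow.

Spot ten-fold dilutions of mutant and parent on buffered and unbuffered agar, and incubate at 25°C and 37°C for at least three days. Adopt the 37°C baseline only if the mutant fails on the citrate plates while its parent grows.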